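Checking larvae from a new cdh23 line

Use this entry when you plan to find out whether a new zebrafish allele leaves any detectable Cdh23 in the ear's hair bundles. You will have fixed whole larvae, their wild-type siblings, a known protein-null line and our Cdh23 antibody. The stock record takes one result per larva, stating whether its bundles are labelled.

1. Confirm which compartment the record covers, because that determines detection. A fluorophore-conjugated secondary misses Cdh23 in hair-cell bodies even in normal larvae, so it cannot show a loss there. That question needs biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide. This record concerns only bundles, which the conjugated secondary labels, so the extra steps are unnecessary.

2. Permeabilize, block, and apply the primary and conjugated secondary as usual. Process all larvae together so that handling doesn't create differences.

3. Include the null line and a tube without primary. These show whether bundle fluorescence depends on Cdh23 and its antibody. Resolve any bundle signal in them before scoring.

4. Image wild-type siblings first, then keep the same settings. Their bundles must be labelled for an unlabelled bundle to mean anything.

5. Leave cell bodies unscored, since they will be dark in healthy siblings too.

6. When the controls behave, accept the ordinary stain and enter each larva's bundle Cdh23 as detected or not detected.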